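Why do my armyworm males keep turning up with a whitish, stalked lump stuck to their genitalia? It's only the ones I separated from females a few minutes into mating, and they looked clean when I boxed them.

That lump is almost certainly a spermatophore, and it may well be complete. A male moth forms it during copulation from secretions passed down his ejaculatory duct. Once started, he can carry on without the female, which is why he looked clean when boxed. In beet armyworm (Spodoptera exigua), five minutes of mating is enough for him to finish it outside her, though other armyworms may differ. The stalk is the neck, or collum, and the lump is the body that would have sat in the female's bursa.

What to do depends on what you need from them.

- If you want completed matings, let the pairs separate naturally, which often takes an hour or more.
- If you want to keep the males, soften the lump with saline and ease it off with fine forceps. Don't pull if it resists, as you can tear the everted genitalia. Allow a night or two for recovery, and don't count them as virgins.
- If you are timing transfer, record these as interrupted matings and check the females' bursae. They probably have no spermatophore or sperm, but may have received some early secretion.

To confirm it, put one in saline under a dissecting microscope beside a spermatophore from a freshly mated female, and compare the body, neck and filling. If you study seminal proteins, these provide ejaculate with little female contact. Freeze them as soon as they stop growing, because the male's own proteases can still cleave proteins in them.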